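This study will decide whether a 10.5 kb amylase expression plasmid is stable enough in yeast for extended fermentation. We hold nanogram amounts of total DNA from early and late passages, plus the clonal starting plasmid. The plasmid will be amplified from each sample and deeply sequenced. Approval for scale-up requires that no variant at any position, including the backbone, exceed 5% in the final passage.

Because approval depends on every position, we will amplify with nonoverlapping, inward-facing primers in unique sequence, their 5′ ends about 130 bp apart. A back-to-back pair would make roughly 50 positions look unchanged regardless of mutation, and could produce a false pass.

We will use PrimeSTAR GXL, with which the short amplicon does not suppress full-circle amplification. The long product should comprise the plasmid plus 130 bp, including an internal copy of both binding sites, at little cost in yield.

That band will be excised from 0.7% agarose, sequenced and assembled de novo. After merging the repeated ends and removing terminal oligo sequence, we will remap the reads. Frequencies within each binding site will be calculated only from reads reaching beyond that primer's 5′ end. The clonal plasmid will define background error for bases above Q30, and sudden depth changes outside the overlap will be examined for deletions.

Variant recovery beneath the primers lacks direct validation, and short products could introduce oligo sequence internally. Any mixed call there will therefore be remeasured with independent flanking primers before we apply the 5% rule.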